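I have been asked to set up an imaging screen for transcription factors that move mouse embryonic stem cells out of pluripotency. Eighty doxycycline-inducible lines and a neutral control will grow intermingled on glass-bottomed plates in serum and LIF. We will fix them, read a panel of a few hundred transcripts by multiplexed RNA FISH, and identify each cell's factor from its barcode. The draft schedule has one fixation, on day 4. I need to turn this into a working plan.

My first thought is that a microscope can only score cells that are still on the glass. These lines compete in one culture just as they would before droplet sequencing. Potent factors often cut net growth and raise death, presumably through differentiation, while weak ones leave both much as they were. By day 4, some of my best lines could be a few stray cells among large undifferentiated colonies. Finding most of the barcodes would not reassure me, since late harvests lose hits even when most of a library remains detectable.

I also have no need to wait that long for many of the strong responses. They show in the transcriptome within 24 hours, and some within 12. Moving the main fixation to day 1 is the change that matters most.

I should confirm that our induction system and probes show this. I will grow three strong lines and one weak line with and without doxycycline, then count live cells and image a few pluripotency and lineage transcripts at 24 and 72 hours. Early marker changes followed by a shortfall in the strong lines will settle it for day 1. Without both, I will keep a later main fixation.

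For the screen, I will score each factor by its cells' distance from same-plate controls across the transcript panel. Fixation ends a culture, so I need sister plates for slower factors. Fosl1 and Fosl2, for instance, take until about day 3 to turn on lineage markers noticeably. Seventy-two hours seems a serviceable second point.

My results table will show cells identified beside every score at both times. If an early hit is missing later, I will keep it and retest that line alone.

Whether the change lasts is a separate experiment. For that, I can give individual lines three days of doxycycline, withdraw it, and compare them on day 7 with untreated and continuously treated wells.

I will seed the pilot this week and reserve the microscope for day 1 and day 3 plates.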